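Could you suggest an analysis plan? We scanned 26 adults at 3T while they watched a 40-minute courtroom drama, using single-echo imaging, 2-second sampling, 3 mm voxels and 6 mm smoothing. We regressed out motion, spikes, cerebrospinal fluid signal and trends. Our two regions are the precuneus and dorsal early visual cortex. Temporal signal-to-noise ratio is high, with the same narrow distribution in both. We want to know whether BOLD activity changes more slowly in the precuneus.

You can fit the autocorrelations and compare the regions directly.

Timescale comparisons need more care near steep magnetic field gradients, as in ventromedial prefrontal cortex above the sinuses. In smoothed 3T data, voxels there with low temporal signal-to-noise ratio (tSNR) can look slow, possibly because breathing, movement and drift add slow fluctuations. Such maps need adjustment for tSNR and replication in an independent acquisition. Findings on that effect are mixed, so plot decay time against tSNR if you ever add such a region.

Your regions lie far from the sinuses and have equally high, uniform tSNR. Neither has poor signal to make it look slower, so the usual plan applies.

1. Compute each denoised voxel's autocorrelation out to about 100 seconds, which is 50 lags for you. Extend the range if the curves have not flattened.
2. Take the median across voxels at each lag, giving one curve per region per participant.
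3. Fit A(t) = a·exp(−bt) + c to each curve, with t in seconds, and inspect the fits.
4. Calculate when each fit reaches 0.1, using ln[a/(0.1 − c)]/b. Flag fits with c ≥ 0.1, since they never cross, and report how many each region has.
5. Subtract each participant's visual decay time from their precuneus decay time. Report the average difference with a confidence interval and a paired test.
6. Repeat with nearby thresholds to confirm that the ordering does not depend on choosing 0.1.

If the precuneus consistently takes longer to decay, report that it has the longer BOLD timescale during this film. Give your acquisition and preprocessing settings alongside the result, because the number of seconds can change between protocols even when the ordering holds.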